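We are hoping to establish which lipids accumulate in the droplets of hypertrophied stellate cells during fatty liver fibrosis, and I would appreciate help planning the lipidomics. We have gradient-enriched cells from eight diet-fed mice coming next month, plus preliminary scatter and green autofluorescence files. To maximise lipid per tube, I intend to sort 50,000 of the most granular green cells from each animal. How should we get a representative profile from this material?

Among green stellate cells, those scattering most usually emerge opaque and without discrete droplets, so your profile would chiefly describe apparently damaged cells.

Collect the medium band instead, resolving it on linear side scatter, preferably at 561 nm. Evidence for the boundary is narrow, so test-sort both bands, examine 100–200 cells each by phase contrast and fluorescence, and cap scatter where opaque cells start dominating. Extract that day. Only about half the collected cells will be intact, so record each animal's intact fraction and interpret its lipid profile as a mixture.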